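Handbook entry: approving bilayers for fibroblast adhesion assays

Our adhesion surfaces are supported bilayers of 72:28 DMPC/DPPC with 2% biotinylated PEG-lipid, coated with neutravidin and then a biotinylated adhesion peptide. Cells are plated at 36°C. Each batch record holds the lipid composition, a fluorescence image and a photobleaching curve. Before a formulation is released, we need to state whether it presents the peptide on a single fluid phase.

The usual approach is to read the phase from a lipid diagram or scan the uncoated bilayer. Both leave out the protein, and binding neutravidin can apparently induce gel nanodomains a few degrees above the melting range. These are too small to resolve optically, and anchors move around them, so fluorescence stays uniform and recovers fully.

1. Prepare the formulation, neighbouring compositions and a DMPC reference, which is fully fluid at 36°C. Match the support, anchor fraction and temperature, and confirm similar protein loading by fluorescence, so that differences reflect composition.

2. Scan the bare bilayer by atomic force microscopy (AFM) at 36°C, in fields about 3 µm wide. Add neutravidin in the liquid cell at the assay loading, wait about an hour, and rescan. This pair of images matters most, because it shows what coupling creates.

3. Bleach labelled protein on each composition to measure connectivity and speed. The mobile fraction is R = (final − postbleach)/(prebleach − postbleach). For a brief, uniform circular bleach, D = 0.224w²/t, where w is the radius and t is the recovery half-time.

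4. Plot both against composition to find the fluid plateau. Plateau D with R near one is consistent with one phase. Lower D with R near one suggests obstacles, and a fall in both means the fluid is becoming disconnected. Run replicates, since the slowing may be only 10–20%.

5. Scan the coated reference, and test whether warming reversibly removes any features, because protein clusters could be mistaken for domains.

6. Release a composition well inside the plateau if a single phase is required. With only uniform fluorescence and full recovery, record "mobile ligands in connected fluid that may contain gel nanodomains."

The evidence covers one lipid pair and one linker, gel identity is inferred, and the mechanism is unknown. Establish the boundaries on our own surfaces.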